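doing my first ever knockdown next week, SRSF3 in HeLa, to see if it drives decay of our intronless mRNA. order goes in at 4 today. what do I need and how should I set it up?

Order two independent, predesigned SRSF3 siRNAs, a nontargeting control and an MTR4 siRNA as a positive control for nuclear decay (5 nmol each is plenty). You also need RNAiMAX, Opti-MEM, SRSF3 and loading control antibodies, actinomycin D, and RNA extraction, DNase and RT-qPCR reagents. Get primers for your mRNA, SRSF3, MTR4, GAPDH, MYC and a PROMPT such as proRBM39, an unrelated exosome substrate. Add antibodies to the exosome subunit RRP40 and its adaptor NEXT (RBM7, ZCCHC8 and MTR4), because SRSF3 knockdown in HeLa can lower NEXT, which could stabilize your mRNA indirectly.

Seed about 150,000 cells per well in six-well plates. The next day, mix 25 pmol siRNA with 5 µl RNAiMAX in 250 µl Opti-MEM, wait 10 minutes, and add it for 2.5 ml total (10 nM). At 48 hours, take one well per siRNA and blot for all these proteins alongside diluted control lysate, aiming for 80% depletion of the target. Add 5 µg/ml actinomycin D to the others and collect at 0, 1, 2, 4 and 6 hours. Normalize to GAPDH, use MYC to confirm shutoff, and do three independent repeats. For a long-lived mRNA, 4sU labeling is better.

Always include DNase and no-RT controls, because your primers can't distinguish an intronless mRNA from its DNA.

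A longer half-life with both siRNAs supports your idea, but if NEXT proteins fall or the PROMPT rises too, suspect a general decay defect and harvest earlier. SRSF3 also affects export, so follow up with fractionation and a binding-site mutant in undepleted cells before calling it direct.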